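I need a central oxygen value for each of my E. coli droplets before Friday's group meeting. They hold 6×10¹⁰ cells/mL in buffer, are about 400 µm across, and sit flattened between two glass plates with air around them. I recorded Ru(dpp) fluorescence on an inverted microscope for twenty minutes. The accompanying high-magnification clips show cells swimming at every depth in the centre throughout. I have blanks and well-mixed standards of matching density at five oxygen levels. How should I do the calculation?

An ordinary calibration will do the job. Central readings go wrong when cells run out of oxygen, stop swimming and collect on the lower glass, where they dim the fluorescence and imitate oxygen. Your clips show central cells swimming at all depths for the entire recording, so your mixed standards represent them properly and every part of the interior is usable.

Subtract the blank, then average a small patch at the centre of each frame. Divide by the blank-corrected air standard to get F, and treat the oxygen-free standard likewise to get F₀.

Next, plot F₀/F against oxygen for your five standards. If the plot is straight, use c/c_sat = (F₀/F − 1)/(F₀ − 1) to obtain the fraction of air saturation. If it bends, read your values from a curve fitted to the standards. Keep the air standard as your reference, since the droplet's own edge may be below saturation.

Plot each droplet's central value against time and present those values as measured concentrations.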